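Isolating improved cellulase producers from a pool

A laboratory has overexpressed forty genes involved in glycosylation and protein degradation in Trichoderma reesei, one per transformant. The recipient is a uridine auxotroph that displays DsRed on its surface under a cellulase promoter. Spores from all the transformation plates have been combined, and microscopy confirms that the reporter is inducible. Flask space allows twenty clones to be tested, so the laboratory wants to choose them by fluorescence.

The customary sort uses germlings induced for about 13 hours, but at that age this kind of library can look just like its parent. Its target processes probably restrict output only once secretion is heavy.

Sort protoplasts from well-induced mycelium instead, since usable DsRed signal survives wall digestion. Grow library and parent for 24 hours at 28 °C in minimal medium with 2% glucose. Transfer one-tenth volume to minimal medium with 2% microcrystalline cellulose and shake at 160 rpm for 72 hours. Digest at 30 °C in osmotically stabilized buffer containing 10 mg/mL lysing enzymes and 1 mg/mL cellulase, then filter.

At low pressure, sort about sixty protoplasts that outshine the parent to obtain twenty survivors. Regenerate them singly for 96 hours at 28 °C in glucose minimal medium with 1 M sorbitol, then sporulate them.

The evidence is limited and the timing has not been optimized, so harvest later if the populations overlap. Confirm gains by day-five endoglucanase per unit of mycelial protein, using random transformants and a marker-matched parent, because the auxotroph may underproduce.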